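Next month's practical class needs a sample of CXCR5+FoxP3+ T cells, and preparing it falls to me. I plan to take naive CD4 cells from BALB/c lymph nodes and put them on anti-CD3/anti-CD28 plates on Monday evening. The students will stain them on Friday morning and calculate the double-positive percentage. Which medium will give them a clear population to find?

Monday evening to Friday morning is three and a half days, which is just right. I would normally feed T cells IL-2, but here that would cost the students their CXCR5 signal. Trying to boost CXCR5 with IL-6 and IL-21 would leave them virtually no FoxP3. TGF-β from the outset brings up both, in roughly two-fifths of cells. So Monday's medium gets 5 ng/mL TGF-β, anti-IL-4 and anti-IFN-γ, with no other cytokine, and I will set aside one TGF-β-free well for drawing their gates.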